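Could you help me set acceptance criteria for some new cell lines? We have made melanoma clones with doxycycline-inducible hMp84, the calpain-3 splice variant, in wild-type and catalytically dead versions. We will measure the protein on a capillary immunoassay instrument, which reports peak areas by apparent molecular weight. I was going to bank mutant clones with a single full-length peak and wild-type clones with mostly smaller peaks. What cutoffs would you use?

A fragment peak shows that a protein was cut, but it does not show which enzyme cut it. Your mutation eliminates self-cleavage alone. In melanoma cells, both forms of hMp84 tend to give plenty of full-length protein and similar fragments, so criteria modeled on muscle calpain-3 could reject your good clones.

1. Select clones by sequence and comparable induced expression.
2. Induce both forms and an empty-vector line together. Sample at matched times, analyzing floating cells separately, because essentially only the wild type causes detachment.
3. Divide the summed fragment areas by the fragment plus full-length areas. Equal values point to other proteases, a partial fall in the mutant suggests both routes, and peaks that vanish depend on the construct's activity.
4. Lyse duplicates directly in an instrument-compatible denaturing buffer to exclude breakdown during extraction.
5. Confirm activity through substrate cleavage.

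The expected similarity rests on qualitative blots after transient overexpression. Your inducible lines may differ, so measure their profiles before setting any cutoff.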